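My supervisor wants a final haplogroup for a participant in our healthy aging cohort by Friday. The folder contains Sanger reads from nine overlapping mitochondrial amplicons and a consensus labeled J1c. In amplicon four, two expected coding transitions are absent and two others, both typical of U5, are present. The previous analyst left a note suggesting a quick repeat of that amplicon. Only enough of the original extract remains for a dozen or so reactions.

What would that repeat tell me? If the calls came back, I would know that amplicon four belongs to this participant. I still wouldn't know whose DNA produced the other eight, and the J1c label rests on them. Their agreement could simply mean that someone pipetted from the same wrong tube eight times.

Is the conflict worth scarce DNA? Four ordinary coding transitions at 2 points each make 8 against J1c. The total against U5 is larger, so the score is 8. Anything from 3 deserves attention, and 6 strongly suggests a mosaic.

I'll spend two reactions first, both from the extract, since old products would carry any swap forward. One covers amplicon four through its overlaps. The other covers whichever majority amplicon best separates J1c from U5.

Most likely both will be J1c, and I'll substitute the entire new fragment. If both are U5, the remaining DNA goes toward resequencing the genome. A continuing split means looking into contamination or nuclear copies. Before signing off, I'll check markers and overlap traces, and search the batch for the donor and a reverse swap.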